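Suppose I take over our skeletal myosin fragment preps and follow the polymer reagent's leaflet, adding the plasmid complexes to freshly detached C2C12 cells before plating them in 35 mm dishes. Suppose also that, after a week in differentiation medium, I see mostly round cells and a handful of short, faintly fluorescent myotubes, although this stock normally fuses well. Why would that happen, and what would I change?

Myoblasts must be healthy and touching to fuse, and polymer transfection in suspension can leave C2C12 cultures looking just like this. I can't say why. The polymer might stress detached cells, or replating might be enough, and the evidence for poor differentiation is only visual. The faint signal may follow from it, since this myosin needs muscle chaperones. Attached transfection gives much better expression, so I would repeat on attached cells at about 95% confluence. I would replace their medium with 400 µL of transfection solution per dish, because half that can lower expression.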